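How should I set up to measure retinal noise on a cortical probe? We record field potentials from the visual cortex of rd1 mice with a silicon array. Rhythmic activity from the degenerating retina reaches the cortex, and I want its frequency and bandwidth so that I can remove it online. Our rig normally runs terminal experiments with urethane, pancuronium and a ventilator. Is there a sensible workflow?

Change the anaesthetic to ketamine/xylazine before collecting anything. Your probe inherits the rhythm from the retina, so a drug that changes the source changes your filter. Urethane pulls the rd1 oscillation down to 7-8 Hz and squeezes it to around 1 Hz wide. With ketamine/xylazine it sits at 10-15 Hz, as in isolated retina, and spans about 5 Hz. Paralysis and ventilation do not cause that shift.

For induction, inject 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally. Start 10% ketamine supplements before it wears off at about an hour. Leave out diazepam, which almost eliminates the oscillation, and be wary of isoflurane and barbiturates, which also enhance GABA-A signalling.

Spontaneous breathing is fine for rd1, as its artefacts fall at 1-3 Hz. If you need paralysis, first work out supplement timing in unparalysed animals. Give pancuronium (0.4 mg/kg intraperitoneally) only once surgical anaesthesia and ventilation are established. Reflexes will be hidden, so follow heart rate throughout and top up at any hint of arousal.

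With the head fixed and whiskers taped back, record in darkness at 0.1-500 Hz, sampled at 2 kHz. Add a corneal electrode, because cortex has rhythms of its own. Your peak should appear at the eye too, be missing in healthy mice and be independent of breathing and heartbeat.

Cut the data into five-second epochs, filter at 1-45 Hz, reject artefacts and average the spectra per site. Model log power as an aperiodic background plus Gaussians, taking the mean as the centre and 2.355 standard deviations as the width. Centre the filter on the median across mice, and stretch the median width to cover their spread. Expect roughly 11-13 Hz, with at least 5 Hz of bandwidth.

Direct evidence is scant and does not cover awake mice, so leave the settings adjustable and inspect the filtered spectrum.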